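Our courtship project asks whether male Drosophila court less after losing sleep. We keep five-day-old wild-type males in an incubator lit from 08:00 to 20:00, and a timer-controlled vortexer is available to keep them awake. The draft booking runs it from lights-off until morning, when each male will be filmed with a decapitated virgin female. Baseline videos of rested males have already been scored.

1. Shake from 20:00 until noon, for 15 seconds per minute. Sixteen hours impairs courtship severely, and midnight to noon reduces it, but 20:00 to 08:00 leaves it nearly normal.
2. Shake another group from 04:00 until noon, for 30 seconds per minute. Both receive four hours of agitation and finish together, so stronger courtship in this group implicates prolonged sleep loss over mechanical stress.
3. Film both at 12:30 beside unshaken males, so that test time matches.
4. Pilot these schedules with our stock, because the supporting evidence covers only one strain.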